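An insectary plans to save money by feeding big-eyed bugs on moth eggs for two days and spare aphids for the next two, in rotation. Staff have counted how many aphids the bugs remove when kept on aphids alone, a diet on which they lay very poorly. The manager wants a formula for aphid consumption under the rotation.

Let B be consumption per period on aphids alone, so N periods give NB. This reflects persistent hunger. A bug fresh from rich food can probably draw on reserves, and eats only rB. If aphids occupy a fraction f of the periods, consumption totals fN × rB. Dividing by NB gives relative intake, r × f. Scaling by time alone silently assumes r = 1. With r = 0.3 and f = 0.5, intake is 15% instead of 50%. That r is borrowed from pirate bugs, so measure it here over several cycles, subtracting predator-free losses.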